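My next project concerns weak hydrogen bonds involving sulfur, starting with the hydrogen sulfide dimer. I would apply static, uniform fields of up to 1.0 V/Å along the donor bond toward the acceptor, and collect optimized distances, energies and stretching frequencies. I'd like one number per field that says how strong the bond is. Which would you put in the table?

Tabulate the binding energy, D(F) = 2E_monomer(F) − E_dimer(F). Optimize both species at each field, aligning the free monomer's dipole with it, so that the molecules' individual stabilization cancels. Expect strengthening above about 0.5 V/Å. Your dimer's length does respond to the field, but length is no general scale of strength: water and linear hydrogen fluoride dimers gain binding with scarcely any contraction. Keep the donor's red shift, minus the free monomer's, as supporting evidence. Add a monomer job at every field and fill the column with D.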